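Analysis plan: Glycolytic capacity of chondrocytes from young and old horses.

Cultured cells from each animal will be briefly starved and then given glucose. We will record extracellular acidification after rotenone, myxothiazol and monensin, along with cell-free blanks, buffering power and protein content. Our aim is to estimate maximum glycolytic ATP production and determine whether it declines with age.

Conventionally, all acid remaining after respiratory inhibition counts as glycolysis, but with monensin even sugar-free cells can register about a sixth of the glucose value. That proportion is unverified in chondrocytes, so each preparation will include identically treated glutamine-only and pyruvate-only wells. We will divide blank-corrected, post-drug acidification by each medium's buffering power and by protein, assuming one ATP per proton. We will report glucose capacity G, sugar-free apparent capacity B, and B/G. Because glucose may change the background, G − B will serve only as a sensitivity estimate. An age effect must survive both calculations.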